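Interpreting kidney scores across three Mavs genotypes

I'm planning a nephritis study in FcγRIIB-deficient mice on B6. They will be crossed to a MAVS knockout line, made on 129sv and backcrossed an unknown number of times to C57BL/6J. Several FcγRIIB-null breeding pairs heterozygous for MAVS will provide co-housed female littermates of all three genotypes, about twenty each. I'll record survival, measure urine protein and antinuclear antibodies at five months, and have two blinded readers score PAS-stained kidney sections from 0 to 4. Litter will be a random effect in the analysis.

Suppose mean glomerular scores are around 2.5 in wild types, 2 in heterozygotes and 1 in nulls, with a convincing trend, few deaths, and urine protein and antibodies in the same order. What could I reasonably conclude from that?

The comparison is between co-housed sisters, scored blind, with litter accounted for. Few deaths means that survivor bias is small, and the agreement between histology, urine protein and antibodies points to a real difference in disease.

With an uncertain backcross history, you might wonder whether the line carries a variant that lowers TLR7 expression, which could itself protect against lupus. To produce your trend, though, it would have to travel with the Mavs allele. Tlr7 is on the X chromosome and Mavs is on chromosome 2. Sisters all receive the same paternal X, and which maternal X they receive is independent of their Mavs genotype. A weak Tlr7 allele, like any unlinked 129 remnant, would therefore be spread across all three groups, adding scatter without ordering them. Only DNA linked to Mavs escapes this shuffling, which is the usual qualification for a 129-derived knockout, and nothing here points to a TLR7 regulator there. If losing MAVS itself lowered TLR7 through reduced interferon signalling, that would be part of the mechanism.

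You could reasonably conclude that MAVS promotes autoantibody production and glomerulonephritis in female FcγRIIB-deficient mice, and that its loss substantially reduces disease at five months. The intermediate heterozygotes suggest a gene-dose effect, although claiming protection from losing one copy requires that their comparison with wild types holds up on its own.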